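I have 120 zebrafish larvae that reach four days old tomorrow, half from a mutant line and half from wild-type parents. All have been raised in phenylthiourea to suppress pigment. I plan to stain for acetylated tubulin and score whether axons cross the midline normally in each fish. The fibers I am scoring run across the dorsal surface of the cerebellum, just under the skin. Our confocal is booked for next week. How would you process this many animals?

Process them as ordinary intact whole mounts. Large batches become troublesome at this age when the target is ventral or lateral, because the eyes, jaw and gills hide it and every brain has to come out. In that case, fixing in 2% trichloroacetic acid and briefly digesting with collagenase lets you swirl the brains free together. Your fibers lie on the dorsal surface, so none of those tissues comes between them and the objective. Isolation would add handling and possible losses without exposing anything you need.

1. Anesthetize the larvae and fix them in 4% paraformaldehyde overnight at 4°C, keeping the genotypes in separate tubes.
2. Wash, permeabilize and block according to your routine protocol for this age, treating both groups identically.
3. Apply the tubulin antibody, wash thoroughly, and add a fluorescent secondary.
4. Wash again and embed in low-melting agarose, with the top of the head toward the objective.
5. Confirm in a few wild-type fish that the crossing fibers are evenly labeled, then image the rest and score them without knowing their genotype.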